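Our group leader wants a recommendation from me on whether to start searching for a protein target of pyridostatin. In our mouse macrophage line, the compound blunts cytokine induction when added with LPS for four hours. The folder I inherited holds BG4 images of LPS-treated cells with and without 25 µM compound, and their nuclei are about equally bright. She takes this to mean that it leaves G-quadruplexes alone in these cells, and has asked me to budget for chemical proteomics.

Before I price anything, I need cells that received pyridostatin without LPS. Every image in this folder comes from a stimulated culture, and LPS delivered alongside or ahead of the ligand can cancel its BG4 increase. Flat staining with suppressed cytokines is therefore something I could see even with a working G-quadruplex stabilizer. Here is my order of work.

1. I will confirm that 25 µM is tolerated with LPS present, since the combination can be toxic at doses that are harmless alone.

2. I will treat unstimulated cells from our line with that dose or vehicle for four hours. My recommendation rests on this pair.

3. I will run LPS alone and co-treatment beside them. The evidence for the interaction covers a single line, ligand and stimulus, so I want all four conditions in our hands.

4. I will score BG4 nucleus by nucleus, then divide the ligand-only average by the vehicle average within each of three independent repeats.

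5. Should we need raised signal in LPS-exposed cells, I will pretreat with ligand or vehicle for four hours before stimulating. That schedule needs its own cytokine measurements, plus a γH2A.X check because exposure is longer.

If the ratio holds above one, the compound stabilizes G-quadruplexes here, and our stated reason for the proteomics disappears. That would neither exclude a protein target nor prove that quadruplexes mediate the cytokine effect. If the ratio stays near one with verified reagents, the search becomes easier to justify.

I will not try to settle this by putting the old two groups through flow cytometry or a pull-down, because the loss can appear there too. Its cause remains unresolved. Stabilization might halt transcription and so remove the single-stranded DNA needed for folding, but that is only a proposal. For now, I will advise holding the budget.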